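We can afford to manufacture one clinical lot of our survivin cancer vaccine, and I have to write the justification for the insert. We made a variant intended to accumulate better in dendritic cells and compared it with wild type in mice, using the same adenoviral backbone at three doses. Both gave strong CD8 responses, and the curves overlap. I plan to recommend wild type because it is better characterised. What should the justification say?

The recommendation depends on what that overlap can exclude. Suppose the response is R = N × g(a), where N counts transduced cells, a is antigen per cell, and g levels off once antigen is plentiful. At equal doses, the variant-to-wild-type ratio is g(a_variant)/g(a_wild). N cancels. If dilution mainly changes N, and both inserts reach the plateau, every dose gives a tie even when the variant is better.

This model is a hypothesis, and evidence for such masking is thin, so check before ordering the lot. Give both antigens as mRNA in lipid nanoparticles, starting at 1.5 µg intramuscularly, prime and boost, in about ten mice per group. Pilot wild type first so that responses sit above background but clearly below the adenoviral level. Estimate the ratio of responses against wild-type survivin, with a confidence interval. Also compare both vectors in dendritic cells from about six human donors, since mice may miss the intended effect.

Recommend wild type if these comparisons exclude a worthwhile gain. If the variant wins reproducibly, folds correctly and is no worse in adenovirus, retain it and test tumour protection in that vector.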